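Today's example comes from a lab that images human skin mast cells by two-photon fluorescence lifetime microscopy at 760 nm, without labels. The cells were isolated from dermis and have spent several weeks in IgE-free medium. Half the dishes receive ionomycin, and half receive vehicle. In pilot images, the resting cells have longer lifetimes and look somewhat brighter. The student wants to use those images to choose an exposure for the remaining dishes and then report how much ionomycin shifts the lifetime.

Can she trust the brightness she sees in her pilot? Yes, she can.

You would have reason to stop her if she were taking these settings to a volunteer's arm. In living human dermis at this wavelength, the order flips, and short-lifetime cells are roughly two and a half times brighter than long-lifetime ones. Anyone expecting the long-lifetime cells to be easy to see is liable to undercount them. A much weaker reversal occurs in cultures sensitized with IgE, although the cause in skin is unknown.

But look at where her cells have been. They have spent weeks without IgE, and both the pilot and the main experiment use those same cultures. Resting cells should be about 1.4 times brighter, which agrees with the direction she sees. Ordinary calibration will do.

First, she fixes a power that leaves the cells undamaged, along with the detection band and binning. Signal goes as power squared, so she keeps that power throughout.

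Second, she reads the binned photon counts of the ionomycin-treated cells, her dimmer group, from a pilot at those settings.

Third, she multiplies the pilot time by the photons her fit requires and divides by the photons she collected. If five seconds supplied half of what she needs, she exposes for ten, in every dish.

Fourth, she selects intact cells by size and shape and fits two exponentials to each decay. The mean lifetime is τm = (a1τ1 + a2τ2)/(a1 + a2), where each a is the amplitude belonging to a component lifetime τ.

Finally, she averages within dishes and reports the difference between ionomycin and vehicle, with its uncertainty across independent cultures. She needs no extra allowance for faint resting cells, and she can go ahead this afternoon.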